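How does something serious vanish into a reasonable number? I've been reading about a fracture calculator that records earlier breaks only as yes or no. People with several old fractures share a category with people who had one, so their extra risk is understated.

Thawed cartilage beads are similar. Their surface cells can die, probably from an abrupt drop in surrounding protein, yet overall viability stays high because most cells lie inside. Both figures blend an affected minority with everyone else.

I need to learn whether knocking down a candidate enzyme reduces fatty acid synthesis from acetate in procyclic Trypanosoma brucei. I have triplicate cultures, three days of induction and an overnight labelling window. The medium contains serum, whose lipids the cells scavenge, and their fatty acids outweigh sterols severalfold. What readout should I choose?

My new molecules are a minority too, and averaging over the rest will mute any change in them. They are the bead's surface, and the standing lipid is its interior. Controls and knockdowns could look equally inactive, and I'd dismiss a real enzyme.

In these cells, overnight 13C marks endogenous sterols but leaves total fatty acids at background, although both receive similar amounts of acetate. Pool size is probably why. No correction factor can rescue an undetectable signal, so I'll use 14C: 10 µCi of [1-14C]acetate with 4 mM acetate in 5 ml, for 16 hours. After transesterification and thin-layer separation, I'll count the fatty acid band and compare incorporation per cell.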